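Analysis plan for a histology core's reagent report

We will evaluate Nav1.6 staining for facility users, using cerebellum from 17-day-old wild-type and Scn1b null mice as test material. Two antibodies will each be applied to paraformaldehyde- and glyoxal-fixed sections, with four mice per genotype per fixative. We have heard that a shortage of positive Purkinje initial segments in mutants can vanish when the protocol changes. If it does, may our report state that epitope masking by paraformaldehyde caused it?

No. A deficit in paraformaldehyde tissue can indeed disappear, and at this age glyoxal with a suitable antibody labels nearly every Purkinje initial segment in both genotypes. Masking, however, is only a candidate explanation, alongside a weak antibody and a truly smaller channel content that only sensitive staining picks up.

The mouse will be the unit of analysis. Using coded, unsaturated images and the same segment landmark in all four conditions, we will calculate each animal's positive fraction and mean segment intensity. Genotypes will be compared within each condition, beginning with glyoxal and the alternative antibody. Intensity is essential because a dim segment and a bright one both count as positive.

Improvement with the same antibody in glyoxal will be reported as an effect of fixation protocol on detection. Equal fractions with dimmer mutants will be reported as reduced signal. We will not imply normal function, since null Purkinje cells have reduced sodium currents.

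If the gap closes, the report will call the deficit protocol-dependent and name masking as one possible reason.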